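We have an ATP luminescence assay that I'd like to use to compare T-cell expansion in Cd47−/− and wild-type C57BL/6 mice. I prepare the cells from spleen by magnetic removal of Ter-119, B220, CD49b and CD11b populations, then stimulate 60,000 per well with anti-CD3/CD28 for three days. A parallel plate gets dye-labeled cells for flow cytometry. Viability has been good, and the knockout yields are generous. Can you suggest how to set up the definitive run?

What catches my eye is that your NK removal rests on CD49b, CD11b and B220. Immature NK cells can lack all three, and Cd47−/− spleens carry extra ones, which may be padding your yields. They displace T cells at seeding, lowering the ATP signal, and then multiply, particularly in knockouts, raising it. Luminescence cannot separate those effects, and their net size is unknown.

Run a viability, CD3, CD4, CD8 and NK1.1 panel with Fc block on every fresh isolate, using undepleted spleen as the gating reference. Compare the share of live singlets that are NK1.1+ and negative for the three T-cell markers. Load each well with 60,000 divided by its sample's CD3+ fraction.

Repeat the panel on the flow plate at harvest. Make dye dilution in NK1.1-negative CD4+ and CD8+ cells your primary result, as CD3 dims with stimulation.

The ATP plate cannot be gated. Before attributing a difference there to T cells, sort CD4+ and CD8+ cells from both genotypes, verify their purity, and see whether the difference remains.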